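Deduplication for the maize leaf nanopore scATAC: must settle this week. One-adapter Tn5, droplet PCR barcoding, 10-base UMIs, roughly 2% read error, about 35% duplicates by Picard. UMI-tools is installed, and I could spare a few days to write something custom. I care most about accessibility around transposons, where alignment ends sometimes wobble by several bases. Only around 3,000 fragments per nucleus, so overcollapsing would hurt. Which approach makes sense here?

I'd write a small custom deduplicator using the cell barcode and both fragment ends, with some tolerance for wobble, and ignore the UMI. In droplet PCR, a new bead primer can add a new UMI in later cycles, so one fragment can end up with several. With 3,000 fragments per nucleus and only a few copies of each locus, independent fragments from one cell will rarely share both ends, so the overcollapsing risk is small.

- Correct barcodes, using both copies where present. Keep two-tag reads whether or not their UMIs match. Matching is normal, probably because one-adapter strands fold back and copy their own tag, but it doesn't guarantee one UMI per fragment.
- Trim adapters and align. Use primary alignments with MAPQ of at least 20, setting ambiguous reads aside for transposon family analysis.
- Group by cell and chromosome, ignoring strand, since one-adapter fragments can be barcoded from either end.
- Take the best-supported coordinate pair and absorb reads with both ends within 10 bp of it, then repeat. Comparing only with that representative stops clusters from chaining together.
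- Never merge on one shared end, and flag reads with heavy clipping or no far adapter, since their endpoints are uncertain.
- Report each cluster's most common coordinates and read count, then apply the Tn5 shift.

To settle the tolerance, try 0, 2, 5, 10 and 20 bp and take the smallest value where fragment counts level off, checking transposons separately. Then measure how often fragments from two different nuclei of similar depth match at that setting. This approximates your false merge rate, which I'd want below 1%. If it's higher, tighten the window.

UMI-tools would be a better fit if the UMI were attached once before amplification. Here it could split true duplicates, both through UMI replacement and because it groups by exact start position. Don't tune towards Picard's 35% either, since Picard uses only the 5' position and strand for single reads, and ignores cells unless told otherwise.

If time runs short, collapse on barcode and exact ends. That preserves real molecules but leaves extra duplicates where alignments wobble, so binarize the counts per nucleus for your transposon comparisons.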